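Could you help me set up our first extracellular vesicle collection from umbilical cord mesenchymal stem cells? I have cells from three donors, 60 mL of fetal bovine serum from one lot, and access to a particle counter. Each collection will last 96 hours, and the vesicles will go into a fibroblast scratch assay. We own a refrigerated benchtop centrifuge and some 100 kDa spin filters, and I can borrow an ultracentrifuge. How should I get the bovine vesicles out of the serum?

Precipitate the bovine vesicles with polyethylene glycol (PEG) and grow your cells in what stays dissolved. Your spin filters would clear particles about equally well, but expect them to take nearly nine tenths of the protein, including growth factors, whereas PEG takes about half. Cord cells in ultrafiltered serum can divide more slowly and lose immunomodulatory activity despite normal viability and surface markers. Raising the serum to 10% is no dependable remedy.

1. Reserve 12 mL of untreated serum for comparisons, and prepare sterile 50% w/v PEG 6000.
2. For a final percentage c, add stock equal to serum volume × c/(50 − c). Bringing your remaining 48 mL to 10% takes 12 mL.
3. Mix, refrigerate at 4°C overnight, and centrifuge for 30 minutes at 1,500 × g.
4. Pass the supernatant through a sterilizing filter and add it to medium at 5%. This supplies 4% original serum and at most 0.5% PEG.
5. Measure particles and protein before and after, correcting for dilution. Divide percent particles removed by percent protein lost, expecting around two. If too many particles remain, try 10–16% PEG and take the lowest level that suffices, since more costs protein.
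6. Count each donor's cells over 96 hours alongside cultures in 4% untreated serum. Support for this recipe is narrow, so confirm that it suits your cord cells.
7. Process conditioned and cell-free media identically. The difference between their particle counts estimates yield, and the ratio indicates purity.
8. Put the cell-free preparation and PEG alone into the scratch assay as controls. Whether leftover PEG alters vesicle formation, cargo or uptake is unresolved.

If your assay cannot tolerate PEG, dilute the serum to 25% and ultracentrifuge it at 120,000 × g for 18 hours. That can also maintain growth, although more bovine particles will remain.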